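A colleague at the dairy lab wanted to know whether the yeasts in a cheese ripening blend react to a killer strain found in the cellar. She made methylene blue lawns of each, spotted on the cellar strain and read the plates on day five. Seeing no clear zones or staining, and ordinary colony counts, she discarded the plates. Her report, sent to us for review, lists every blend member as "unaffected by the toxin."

The report supports only "no killing detected; morphology not assessed." Her readouts share a blind spot, because a lawn can remain viable and later form a raised white ring of elongated cells. How widely this occurs is unknown. She should repeat the assay with a toxin-cured derivative alongside, if the strain is curable, and wait until a known halo-forming pair responds. She should then compare elongated-to-normal cell ratios near both spots and farther out. A ring implicates the toxin only if it is missing around the cured strain.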